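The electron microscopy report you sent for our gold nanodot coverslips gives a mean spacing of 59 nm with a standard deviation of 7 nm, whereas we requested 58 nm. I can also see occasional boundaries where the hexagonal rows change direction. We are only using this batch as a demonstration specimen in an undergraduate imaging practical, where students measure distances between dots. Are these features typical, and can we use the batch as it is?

Yes, both features are typical, and you can use the batch as it is. A mean of 59 nm is within 2% of the 58 nm you requested, which is comparable to the calibration uncertainty of a typical electron microscope. The 7 nm standard deviation describes the variation between individual dot spacings, and about 12% is normal for self-assembled arrays.

The changes in row direction are domain boundaries. Ordering begins in many places at once, and the patches meet at different angles, much like grains in a metal. You may also see an occasional missing dot, or one with five or seven neighbours instead of six.

For the practical, have students calibrate against the scale bar and measure 50 or so centre-to-centre distances between nearest neighbours, sampling all three row directions and more than one domain. That gives a standard error of about 1 nm, so most of their means should fall between 57 and 61 nm, given matching calibration. Use 59 nm as the reference value. If someone gets about 51 nm, they have probably measured the perpendicular distance between rows, while about 102 nm suggests second neighbours. Measuring edge to edge will also read low, by one dot diameter.

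The spacing is below the resolution of a conventional light microscope, so students will need SEM, AFM or saved micrographs. For SEM, a field 1 to 2 µm wide shows plenty of well-resolved dots. Glass charges under the beam, so ground the coverslip and use a thin carbon coat or a low voltage of around 1 to 2 kV. For AFM, use tapping mode and expect the tip to broaden the dots without changing their spacing. Handle the coverslips by the edges and avoid wiping the patterned face.

If you have time for an extension, ask students to compare Fourier transforms of one domain and a larger field. The six spots from a single domain spread towards a ring as more orientations are included.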